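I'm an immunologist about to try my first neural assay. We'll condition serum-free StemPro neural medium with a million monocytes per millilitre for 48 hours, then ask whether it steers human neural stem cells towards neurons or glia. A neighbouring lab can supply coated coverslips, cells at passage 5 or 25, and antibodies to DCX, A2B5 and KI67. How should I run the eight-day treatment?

The choices you have left open concern the cells receiving the signal, and those are easily mistaken for housekeeping. Yet conditions that keep cells healthy don't necessarily let them show every response. They may react visibly in one way and remain silent in another.

If you borrowed a standard neuronal recipe and the older stock, you might see less division and no change in lineage markers. You would then credit your monocytes with fewer effects than they have.

Specifically, Neurobasal/B27 can conceal differentiation in this assay although KI67 still drops, and prolonged passaging can abolish the glial response. That is an empirical finding from a single line, with no known mechanism.

Ask for the passage 5 cells and use them before passage 10. Treat them in KnockOut DMEM/F-12 with 2% B27, adding conditioned medium at 5%, 12.5% and 25%. Pair each dose with StemPro incubated identically without monocytes. On the first run, include a second base with the same conditioned batch, and give some wells in each a known differentiation inducer. Check that those wells respond before you interpret any unchanged DCX or A2B5 count.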